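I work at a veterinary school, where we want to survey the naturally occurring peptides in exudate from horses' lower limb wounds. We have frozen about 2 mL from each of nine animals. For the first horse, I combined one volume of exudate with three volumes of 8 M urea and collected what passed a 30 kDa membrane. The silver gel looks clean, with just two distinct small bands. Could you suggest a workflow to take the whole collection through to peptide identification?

Re-extract the first horse's exudate before processing the others. Urea by itself gives poor peptide recovery from wound fluid, so your clean lane may represent a small part of a complex mixture. The loss also carries through to mass spectrometry. RapiGest or trifluoroacetic acid (TFA) helps when added before filtration, possibly by loosening binding to large proteins or the membrane, although that explanation is untested.

1. Set out three 100 µL portions. Give each 300 µL of freshly made 8 M urea in 10 mM Tris, pH 7.4. Include RapiGest at a final 0.05% in one and TFA at a final 0.1% in another, keeping the third as your reference. Smaller inputs tend to cost identifications.
2. Leave the tubes at room temperature for 30 minutes.
3. Rinse 30 kDa regenerated cellulose filters with buffer, load the mixtures, and centrifuge at 14,000 g for 30 minutes. Wash each with 100 µL of its extraction buffer and combine the wash with its filtrate.
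4. Run about 22 µL of each on a 10–20% Tricine gel, include 1 µL of unfiltered exudate, and silver stain. More bands with an additive mean that your original extraction was limiting.
5. Mix 80 µL of each filtrate with 5 µL of 10% formic acid, clean up on StageTips, and analyse undigested by LC-MS/MS.
6. Search without enzyme specificity at a 1% false discovery rate, permitting deamidation and methionine oxidation.
7. Select the buffer for all nine horses by unique peptide count. Similar protein totals can disguise quite different peptide yields.

Also divide one preparation between two filters to assess repeatability, and repeat both preparations and injections before declaring a peptide absent. These conditions rest on limited evidence, so your own three tubes must establish the benefit in horses. For now, record the two bands as material recovered with urea alone.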